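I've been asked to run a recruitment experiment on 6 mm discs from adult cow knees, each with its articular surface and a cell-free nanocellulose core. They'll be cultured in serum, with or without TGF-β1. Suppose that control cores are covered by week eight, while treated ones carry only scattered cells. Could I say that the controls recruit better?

I'd be comparing counts from tissues that may have aged differently. If that difference raises the readout by itself, I'll mistake it for the effect I'm after. I'm reminded of healthy green monkeys, whose colons look leaky by macaque staining standards, possibly because they retain bacterial material behind an intact lining.

My controls might look good because their surfaces are eroding, which apparently lets chondrocytes escape. TGF-β1 can limit that erosion, so I'd be calling protection a failure. Other labs don't all agree, so I'll check.

I'll grade the surface blind, 0 to 3, in every section where I count core cells, against freshly fixed discs. Sparse cores beside smooth cartilage would suggest protection. If nearly all controls are more eroded than treated discs, I can't say which recruits better.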